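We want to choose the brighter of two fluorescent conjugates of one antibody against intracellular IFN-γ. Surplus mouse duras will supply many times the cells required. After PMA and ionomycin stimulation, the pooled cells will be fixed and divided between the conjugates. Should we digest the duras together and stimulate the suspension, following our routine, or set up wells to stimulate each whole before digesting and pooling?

Collagenase damage to the antibody's target can be dismissed, because that target lies inside the cell. More interesting is the demand placed on freshly dissociated cells, since handling can kill cells that would otherwise have been counted. Certain yeast mutants die during dilution in saline, probably from osmotic shock, which distorts comparisons when treatments suffer unequally. Dural cells reportedly survive stimulation less well after digestion, so measurements in individual mice call for stimulating the tissue intact.

To mislead, however, such deaths must leave too few cells or alter the quantity being compared. Here cells are plentiful, and the sample is divided after fixation. Whatever dies, both conjugates meet the same population, and their ranking is unaffected.

Follow the routine. Digest the pool, stimulate for four hours with brefeldin A, stain for viability and fix. Then permeabilize, split, and compare how well each conjugate separates positive from negative cells.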